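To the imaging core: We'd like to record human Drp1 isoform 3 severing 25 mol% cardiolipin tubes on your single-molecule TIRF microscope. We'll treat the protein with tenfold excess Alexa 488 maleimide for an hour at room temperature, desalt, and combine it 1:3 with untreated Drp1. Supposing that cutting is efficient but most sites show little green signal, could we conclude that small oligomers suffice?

Reply: Sensitivity would be most people's concern, but an instrument that detects single dyes won't miss a well-labeled scaffold.

Our concern is that your signal comes from one population while your activity could come from another. When tagging inactivates molecules, untagged ones can cover for them, leaving a normal reaction that is poorly lit. Your untreated Drp1 could form large, nearly dark scaffolds, which you would mistake for small oligomers.

Your labeling conditions can essentially eliminate Drp1's lipid-stimulated GTPase activity, and may cost it membrane binding. Findings aren't uniform across labs, so please test your conjugate by itself before booking. Run it and wild type separately at 1 µM, with 1 mM GTP at 37 °C, with and without 100 µM lipid as 25:75 cardiolipin:DOPC liposomes. Reject it if lipid leaves the rate about unchanged. Also confirm that it stays on tubes after a ten-minute incubation and wash.

If it fails, one working alternative is 0.5 µM C-terminal mEGFP fusion with 0.5 µM unlabeled Drp1. GFP impairs the protein too, so give that fusion the same two tests first.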